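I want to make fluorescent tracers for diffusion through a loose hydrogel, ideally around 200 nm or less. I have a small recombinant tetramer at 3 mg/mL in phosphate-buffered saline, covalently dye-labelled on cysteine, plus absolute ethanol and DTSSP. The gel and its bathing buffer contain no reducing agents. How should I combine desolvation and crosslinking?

The obvious fear is that DTSSP's disulfide will break inside the gel, but you have nothing there to reduce it. What matters more is whether stabilisation overlaps with growth. While a poor solvent is pushing molecules together, a chemical fastener can hold on to each new arrival, including whole clusters.

If DTSSP is there as the ethanol goes in, expect your tracers to get bigger as its dose rises, probably for that reason. It will not stop them at an early size. Oversized tracers could then stall, making the gel seem less permeable than it is to the size you intended.

Form the particles with no DTSSP. Add 4 mL of ethanol to 1 mL of protein at 1 mL/min, stirring at 600 rpm. Collect at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer. Now crosslink with 5 mM DTSSP for an hour at 4 °C, quench with 30 mM Tris, and wash. Expect roughly 180 nm, and confirm size and recovery before loading the gel.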